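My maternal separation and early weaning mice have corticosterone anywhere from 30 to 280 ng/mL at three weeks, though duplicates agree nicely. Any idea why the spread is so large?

My best bet is the way the blood was collected. Good duplicates show that the plate is precise, so the variation is probably already in the tubes, and 30 to 280 ng/mL is about the span from a resting to an acutely stressed pup. Corticosterone starts rising within two to three minutes of disturbing a cage, so the last pup out can read several times higher than the first. Transport, slow anesthesia and afternoon sampling all add to it.

Next most likely is that some pups are coping badly with early weaning. Those slow to take solid food, or getting chilled, tend to be small and have high levels. Check whether cages were fed alike, since recovery gel alone can slow growth and raise corticosterone, while pups on moistened chow may stay near control values. After that come litter differences, including litter size and maternal care. Sample preparation is less likely, but duplicates from one dilution won't reveal a pipetting error or uneven release from binding protein.

You can probably separate these with your existing records. Plot corticosterone against order within the cage, clock time, weight gain since weaning (within each diet and sex), litter and plate. A rise with order or time points to collection, high values in the lightest pups point to feeding or warmth, and clustering by litter points to the dam or cage. If controls are equally scattered, suspect collection or preparation. Rerun a few high and low samples from fresh dilutions on one plate, including any dissociation step the kit requires.

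Next time, leave cages unchanged for two days beforehand and sample one to three hours after lights on, alternating groups. Finish within two minutes of touching the cage, in a separate room, ideally taking one pup per cage. Give early-weaned pups the same floor food and a warm area, and weigh them daily. Wet mash supports growth, but switching to it from gel may also remove any rise over controls.

If the spread survives all that, it may be real variation in susceptibility. Keep the high values, analyze log concentrations with litter as a random effect, and add adrenal and thymus weights as steadier measures of chronic stress.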